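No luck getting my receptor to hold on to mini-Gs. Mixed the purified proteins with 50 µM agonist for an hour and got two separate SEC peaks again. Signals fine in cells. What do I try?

Most likely the receptor loses its active conformation in detergent, so I'd form the complex before solubilising.

1. Incubate membranes with agonist, excess mini-Gs, 1 to 2 mM MgCl2 and 25 mU/mL apyrase for 90 minutes at room temperature. Apyrase removes GDP, which weakens coupling.
2. Solubilise in LMNG/CHS, which is gentler than DDM, with about 100 mM NaCl.
3. Keep saturating agonist in every buffer, especially for SEC, or the complex can dissociate on the column.
4. If it still separates, add Gβγ and Nb35, using a mini-Gs variant that binds Gβγ, such as 399.

Compare conditions by small pull-downs, with and without agonist. Also check that you're purifying the exact construct that signals, since an ICL3 fusion or stabilising mutations can block coupling.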